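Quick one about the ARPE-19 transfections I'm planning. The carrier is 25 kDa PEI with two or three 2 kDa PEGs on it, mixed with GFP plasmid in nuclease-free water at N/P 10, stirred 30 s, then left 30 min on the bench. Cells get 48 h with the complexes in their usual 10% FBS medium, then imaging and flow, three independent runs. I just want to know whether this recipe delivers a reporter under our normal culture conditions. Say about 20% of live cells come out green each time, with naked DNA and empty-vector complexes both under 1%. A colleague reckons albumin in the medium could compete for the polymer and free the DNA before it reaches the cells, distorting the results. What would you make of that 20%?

Your plasmid starts out well packaged, because N/P 10 supplies considerably more PEI than is needed to condense it, and two or three short PEG chains should not prevent that. Once the complexes enter the medium, albumin will bind some free polymer and coat the particles, which can reduce uptake. Stripping the DNA out is much harder, since a plasmid holds PEI through thousands of closely spaced charges, while albumin carries only a modest net charge.

Even if some DNA were released, it would be degraded or taken up poorly, as your naked DNA result shows. That could lower the number of green cells but could not create them. Other plasmid will be lost on the plastic, in endosomes or on the way to the nucleus. All these losses, including any caused by serum, are part of the performance you want to measure.

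At the readout, polymer-stressed cells could become autofluorescent and cross the GFP gate. Your empty-vector complexes put that contribution below 1%, far too little to explain 20%. Plasmid merely stuck to a cell does not fluoresce, so the signal requires delivery and expression. Dead and detached cells drop out of the count, which simply means the percentage describes the live population.

I would take the result at face value: this recipe gives detectable GFP expression in about a fifth of live ARPE-19 cells at 48 hours in 10% FBS. Serum-free conditions might give a different figure, but you do not need that comparison to answer your question.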